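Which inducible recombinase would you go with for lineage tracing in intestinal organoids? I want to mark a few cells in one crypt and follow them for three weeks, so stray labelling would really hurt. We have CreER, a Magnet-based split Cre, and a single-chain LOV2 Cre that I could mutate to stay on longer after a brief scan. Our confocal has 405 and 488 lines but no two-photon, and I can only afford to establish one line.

I'd establish CreER, provided it is the ERT2 version and you can choose your crypt after labelling. Its background is usually manageable at modest expression, and you can image for three weeks without activating it. Magnet split Cre can leak in the dark, and slowing LOV2 recovery makes it more sensitive to stray light. Both also respond to your 488 line.

Recovery mutations can also make LOV2 Cre leak in the dark or stop responding, and because excision is permanent, stray labels would accumulate. This varies between constructs, so before giving a mutant your one line, compare several with the parent by transient transfection, with and without light.

For CreER, use a single-copy integration and a far-red or red reporter, bearing in mind that sensitive ones such as Ai14 reveal more leak. Titrate 4-hydroxytamoxifen from about 10 to 200 nM for four to six hours, wash thoroughly, and pick crypts with one or two labelled cells at 24 to 48 hours. Screen several clones without drug for the full three weeks before committing.

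If you must target a particular crypt, the same line lets you try a caged tamoxifen analogue, such as caged cyclofen. Check that your version uncages at 405 nm, and expect some labelling nearby, since the drug diffuses and single-photon light also acts above and below focus.

Mark more crypts than you need, because many clones disappear through differentiation or neutral drift. Three weeks also normally means passaging, so move each chosen organoid to its own well and split it separately.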